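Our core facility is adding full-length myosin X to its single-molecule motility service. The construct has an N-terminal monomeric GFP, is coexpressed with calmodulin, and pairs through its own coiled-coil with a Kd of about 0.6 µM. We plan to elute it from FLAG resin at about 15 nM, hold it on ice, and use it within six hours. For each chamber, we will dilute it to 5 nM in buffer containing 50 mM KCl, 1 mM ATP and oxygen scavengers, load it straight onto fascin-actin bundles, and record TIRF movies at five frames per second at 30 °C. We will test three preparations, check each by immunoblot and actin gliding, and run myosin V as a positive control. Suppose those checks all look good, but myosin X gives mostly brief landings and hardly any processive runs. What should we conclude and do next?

Your myosin X is most likely healthy but monomeric. With a Kd of 0.6 µM, only about 5% of heavy chains are paired at 15 nM, and fewer than 2% at 5 nM. Any dimers formed in the cells or on the resin have up to six hours to separate after elution. The affinity may differ on ice, but probably not enough to close a fortyfold gap. A lone head will bind actin and release upon binding ATP, giving the brief landings you describe.

Your checks would all pass in that state. An immunoblot reports denatured chains, gliding works with many independent monomers, and myosin V remains a stable dimer when diluted. Together they argue against degradation, dead motors, bad ATP and faulty imaging. Five frames per second should capture runs lasting a second or more, and fascin bundles at 50 mM KCl are suitable tracks. Losses to tube walls would only worsen the pairing problem. Full-length monomers can also fold their tails onto their heads, so autoinhibition may contribute, and these data cannot exclude it.

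More identical preparations would therefore teach you little. Concentrating the eluate into the micromolar range would consume a great deal of protein, and you would risk the dimers separating again in the chamber, which is a fragile basis for a service.

Do not report the motor as nonprocessive. For the routine assay, make a constitutive dimer by replacing the inhibitory tail with a GCN4 leucine zipper, placed after the native coiled-coil through a short flexible linker so that native pairing is less likely to be distorted. Run it at 5 nM beside the current protein under your existing conditions. If runs appear, offer it clearly labelled as an engineered dimer, since its behaviour will not establish how the full-length protein is regulated.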